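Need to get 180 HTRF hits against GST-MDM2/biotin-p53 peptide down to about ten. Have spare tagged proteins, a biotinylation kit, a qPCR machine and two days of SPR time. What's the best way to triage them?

Start by biotinylating some plain GST, bought in if necessary. One molecule then binds both detection reagents, so a compound that lowers its signal is interfering with the assay. Label lightly, at about a threefold to fivefold excess of reagent, desalt thoroughly, and titrate it to match your primary signal, staying below the hook. Don't reject hits on biotinylated GST-MDM2 alone, since real MDM2 binders might lower its signal too, possibly by changing how the molecules associate. If you run it as well, use both at the same concentration and keep compounds that spare plain GST for the binding tests.

Run all 180 in duplicate against biotinylated GST and the primary assay, at the screening concentration with 0.01% Tween-20. Include nutlin-3a, which should inhibit only the primary, and inspect the raw 620 and 665 nm channels for quenching or fluorescence. Take the best 40 or so selective compounds into ten-point curves in both assays. Favour full inhibition, Hill slopes near one and at least tenfold separation, and have a chemist cluster the structures and flag reactive ones.

Next, use the qPCR machine for thermal shifts, with roughly 5 µM protein, 5x SYPRO Orange and 50 µM compound in detergent-free buffer. Use cleaved or His-tagged MDM2 if possible, because GST's own melt can mask the shift. A reproducible rise of 1 to 2 °C moves a compound up the list, but no shift doesn't rule it out. If nutlin gives nothing, skip this step.

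Take about 25 to SPR, with lightly biotinylated MDM2 on a streptavidin chip. Use GST-free protein if you can, or GST-MDM2 with GST as the reference. Anti-GST capture is the fallback if labelling harms binding. Use matched 2% DMSO with solvent correction, and inject nutlin periodically to check the surface. Spend day one on setup and testing at two concentrations, and day two on full series for the best dozen. Drop anything binding well above the expected maximum response or sticking to the reference.

Choose your ten across several chemical series, favouring affinities that roughly agree with the IC50s. Confirm them from fresh solid checked by LC-MS, and order that early, since delivery is often the slowest step.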